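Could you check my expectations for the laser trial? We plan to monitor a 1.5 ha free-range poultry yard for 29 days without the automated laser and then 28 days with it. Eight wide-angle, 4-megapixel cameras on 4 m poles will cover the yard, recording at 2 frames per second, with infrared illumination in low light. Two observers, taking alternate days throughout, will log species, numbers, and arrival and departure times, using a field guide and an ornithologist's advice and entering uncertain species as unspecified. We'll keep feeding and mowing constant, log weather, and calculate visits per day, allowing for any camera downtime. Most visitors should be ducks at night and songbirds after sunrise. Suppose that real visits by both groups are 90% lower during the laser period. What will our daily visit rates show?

Camera counting is best established for fairly large animals at close range, and relies on their being visible for long enough to record. Here each camera covers roughly 1,900 square metres. At 30 m, a duck might span roughly 25 pixels and a songbird fewer than ten, so distant songbirds and ducks beyond the strongest infrared illumination will sometimes be missed. However, recording at two frames per second avoids reliance on a body-heat trigger and captures all but the briefest landings.

Observers may also differ in detection and identification. Alternating days spreads those differences across both periods, and unspecified birds still enter the total. A constant missed fraction cancels: detecting 70% of visits turns a true fall from 100 to 10 into one from 70 to 7. Detection would have to double during the laser period just to make the reduction read 80%. With fixed cameras, constant mowing and the same observers, such a shift is unlikely.

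Recorded daily visit rates should therefore fall by about 90% for both ducks and songbirds, to roughly a tenth of baseline, with day-to-day scatter. Absolute rates will probably be underestimates, particularly for songbirds, but the proportional reduction should hold.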